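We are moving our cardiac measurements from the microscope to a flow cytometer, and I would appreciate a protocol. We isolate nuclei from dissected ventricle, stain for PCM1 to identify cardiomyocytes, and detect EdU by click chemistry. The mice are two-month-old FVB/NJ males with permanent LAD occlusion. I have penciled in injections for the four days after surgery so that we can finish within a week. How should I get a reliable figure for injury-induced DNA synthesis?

Move your injections to days 12–15 and book the cytometer for a day 17 harvest. This matters more than any instrument setting. Injected EdU is available only briefly, and cardiomyocytes in these animals replicate mostly after the early burst of interstitial proliferation. Dosing in week one would give you a tenth of the peak signal at best, roughly speaking. Collecting more events would only measure that low value more precisely.

1. Give ligated and sham mice 200 µg EdU intraperitoneally on each of the four days. Include an uninjected mouse to set the background.
2. Dissect infarct, border and remote tissue into separate tubes. Keep the scar, because its surviving cardiomyocytes label most often. A whole-ventricle preparation would dilute them with nearly silent muscle.
3. Isolate nuclei and stain for PCM1, EdU and DNA content.
4. Gate strictly on single nuclei. An interstitial nucleus stuck to a cardiomyocyte nucleus can mimic a positive, so sort some double-positive events and inspect them.
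5. Divide PCM1 and EdU double-positive events by all PCM1-positive events and multiply by 100, for each region of each mouse. Rough guides from sections are 0.5% for border and 2% for infarct, although dissection will affect your values.
6. Acquire at least 5,500 border and 1,300 infarct cardiomyocyte nuclei. That gives about 25 positives each, and an error of 1/√25, or 20%. Use mice as your replicates.
7. Look for EdU in PCM1-negative nuclei to verify delivery. Sham and remote cardiomyocytes should sit near background.

The timing is not firmly established. If delivery worked but cardiomyocytes stay negative, or if you change the model or add a drug, test staggered four-day windows through three weeks with the same dose and harvest delay. Remember also that a labeled nucleus may simply have become polyploid.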